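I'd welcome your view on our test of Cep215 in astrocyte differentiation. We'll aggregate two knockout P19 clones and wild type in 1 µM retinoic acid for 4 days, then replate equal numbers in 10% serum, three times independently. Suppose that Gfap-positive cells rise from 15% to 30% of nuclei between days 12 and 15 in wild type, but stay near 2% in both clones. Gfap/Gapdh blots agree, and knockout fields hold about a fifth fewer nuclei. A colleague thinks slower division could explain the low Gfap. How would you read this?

The obvious reading is that P19 cells need Cep215 to produce Gfap-positive astrocytes efficiently. Two clones show the same large deficit across independent differentiations, and the blots agree with the counts.

Your colleague's idea is reasonable, because Cep215 is a centrosomal protein and its loss could slow division. To explain the result, though, slower growth would have to lower the proportion of Gfap-positive cells about fifteenfold. Having fewer cells does not itself do that, since you score Gfap per nucleus and normalise the blots to Gapdh.

The growth deficit is also too small. For every 100 wild-type cells at day 15, 30 are positive, whereas the corresponding 80 or so knockout cells include only one or two. Even if all 20 missing cells were astrocytes that failed to multiply, you would still have 10 positives among 80, or about 12%. A fifth fewer cells amounts to only about a third of a population doubling, and such a modest density difference is unlikely to shut down differentiation. Nor does the time course suggest a slight lag, since the knockouts at day 15 remain far below wild type at day 12 and are not climbing.

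The differentiation reading holds. Loss of Cep215 strongly impairs the appearance of Gfap-positive astrocytes over this period, and the mild reduction in cell number does not account for it.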